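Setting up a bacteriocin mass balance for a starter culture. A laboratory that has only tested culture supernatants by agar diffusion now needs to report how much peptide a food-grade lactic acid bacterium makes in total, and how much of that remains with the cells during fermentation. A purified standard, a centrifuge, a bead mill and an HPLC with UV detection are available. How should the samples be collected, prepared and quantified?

Measure the supernatant and cell fractions from the same broth sample, and report their sum. I'd start as follows:

- Collect 20 ml from three independent fermentations during exponential, early stationary and late stationary growth. Record pH and biomass, chill, and centrifuge at 8,000 × g for 10 minutes. Don't adjust pH first, because many bacteriocins adsorb to cells near pH 6 and release near pH 2.
- Rinse the pellet briefly with buffer at culture pH, and assay the rinse for inclusion in the total.
- Extract the intact cells in 100 mM NaCl at pH 2 for an hour at 4 °C to release surface peptide. Collect this extract before milling, since proteins and lipids from broken cells may bind peptide and carry it into the pellet. Then bead mill the cells cold in 70% isopropanol with 0.1% TFA, re-extracting the debris until little more emerges.
- Evaporate the isopropanol, acidify the supernatant and rinse, and concentrate each fraction on C18 cartridges.
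- Run a C18 gradient of roughly 20 to 60% acetonitrile with 0.1% TFA, quantifying at 214 nm against the standard, corrected for peptide content.

Spike each fraction before preparation to establish recovery, adding the cell spike before milling to check for loss to debris. Run uninoculated medium, since peptones and Tween 80 can interfere. If the peak remains obscured, add cation exchange cleanup or use agar diffusion calibrated with the standard in matching matrix.

Report mg per litre of original culture and the percentage associated with cells. This represents recoverable mature peptide, excluding any already degraded.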